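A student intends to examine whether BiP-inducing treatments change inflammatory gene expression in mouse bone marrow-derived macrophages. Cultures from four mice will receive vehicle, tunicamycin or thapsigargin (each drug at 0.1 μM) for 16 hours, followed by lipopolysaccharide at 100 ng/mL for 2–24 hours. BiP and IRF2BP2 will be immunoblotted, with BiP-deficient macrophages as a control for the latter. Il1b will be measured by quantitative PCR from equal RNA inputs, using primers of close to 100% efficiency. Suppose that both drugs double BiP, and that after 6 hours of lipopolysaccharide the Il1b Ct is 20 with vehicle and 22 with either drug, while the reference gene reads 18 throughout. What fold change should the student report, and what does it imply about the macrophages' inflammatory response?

The student should report a fold change of 0.25 relative to vehicle for each drug, which is a fourfold, or 75%, reduction in Il1b mRNA after 6 hours of lipopolysaccharide. Both pretreatments dampen this part of the inflammatory response.

The ΔCt is 20 − 18 = 2 with vehicle and 22 − 18 = 4 with either drug. The ΔΔCt is therefore 2, and because the product doubles each cycle, relative expression is 2^(−2) = 0.25.

Sixteen hours of endoplasmic reticulum stress could conceivably disturb the reference gene and distort this calculation. However, it reads 18 throughout from equal RNA inputs, so the normalisation is sound and the difference lies in Il1b. The student should calculate ΔΔCt for each mouse and report the variation across the four.

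Agreement between two drugs with different targets supports a link between their shared stress response and lower Il1b expression. The doubling of BiP confirms that this response was engaged, while the remaining time points will show whether Il1b induction stays lower or peaks later.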